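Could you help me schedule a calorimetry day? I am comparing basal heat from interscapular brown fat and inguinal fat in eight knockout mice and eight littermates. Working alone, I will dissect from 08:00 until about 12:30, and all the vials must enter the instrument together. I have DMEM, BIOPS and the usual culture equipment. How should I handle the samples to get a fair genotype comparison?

Each reading reflects both the mouse and what its tissue experienced while waiting. Ice seems protective, but chilled brown fat can lose about half its basal output, even in BIOPS and after rewarming. Keep yours warm and fed.

1. Prewarm high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin to 37 °C.
2. Alternate genotypes. Cut 4–22 mg of brown fat and 40–175 mg from a consistent inguinal region.
3. Immerse immediately, hold at 37 °C, and load by 14:00, your six-hour limit.
4. Weigh each piece and add assay DMEM, using 200 µL minus 1 µL per mg of tissue.
5. Seal and equilibrate for about 45 minutes. Subtract medium-only blanks and compare heat per gram over one window before the cumulative curves flatten.

Expect roughly fresh output, although the evidence is too limited to exclude modest losses. To check, harvest extra control mice first and last, then calculate each depot's held-to-fresh basal ratio with a confidence interval. An isoproterenol response cannot substitute, because it survives chilling.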